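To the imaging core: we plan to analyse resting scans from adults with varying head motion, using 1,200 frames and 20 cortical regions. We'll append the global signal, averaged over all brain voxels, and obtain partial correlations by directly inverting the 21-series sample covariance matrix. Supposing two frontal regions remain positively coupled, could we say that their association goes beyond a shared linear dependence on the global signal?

Your design resembles one that causes trouble, in which a nuisance is entered as a variable and shrinkage may stop it being fully removed. With graphical lasso, an appended global signal leaves motion effects untouched at about 5–25% density, although prior regression reduces them. The penalty is the suspected reason.

Any gap between those two procedures requires something other than ordinary least-squares conditioning, and direct inversion involves no penalty. Your partial correlations are algebraically identical to those obtained by first regressing the global signal from every region.

So yes, you could say that. Keep the 21 series, invert the matrix, and calculate each partial correlation as minus the off-diagonal entry divided by the square root of the product of the two diagonal entries. Report the coupling as conditional on the global signal and the other 18 regions.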